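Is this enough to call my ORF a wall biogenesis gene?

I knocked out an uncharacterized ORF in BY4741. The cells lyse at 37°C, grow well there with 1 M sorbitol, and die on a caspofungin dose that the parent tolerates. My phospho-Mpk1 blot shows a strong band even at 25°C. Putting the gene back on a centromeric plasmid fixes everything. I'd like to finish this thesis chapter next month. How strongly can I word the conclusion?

What stands out is that every readout you have reports stress on the wall, and none examines the wall itself. Trapped glycerol can produce that whole set by raising turgor, even against a reinforced wall. Your plasmid identifies the responsible gene but would rescue either defect.

For now, write "constitutive cell wall stress," and add three experiments.

First, wash log-phase cells into water at an A600 of about 0.7 and track the fraction of starting absorbance with and without 150 µg/ml Zymolyase 20T, beside BY4741. Second, compare intracellular glycerol in unstressed mutant, parent and fps1Δ cultures, correcting for density. An export defect can raise it severalfold or more. Third, make your knockout gpd1Δ gpd2Δ and repeat the plates and blot. Remove both genes, because either can supply enough glycerol to sustain lysis.

Quick digestion, ordinary glycerol and persistent phenotypes support your wall claim. Slow digestion, high glycerol and rescue point to glycerol homeostasis. Don't rely on slow digestion alone, as real wall mutants can become resistant by remodeling.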